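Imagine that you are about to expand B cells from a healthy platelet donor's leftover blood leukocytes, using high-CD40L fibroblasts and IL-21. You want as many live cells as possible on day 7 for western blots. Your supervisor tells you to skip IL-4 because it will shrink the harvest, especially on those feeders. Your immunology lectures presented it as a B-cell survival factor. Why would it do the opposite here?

Question 1. What explains the loss?

The mechanism is unsettled. One possibility is that IL-4 promotes class switching, whose DNA breaks arrest or kill cells while strong CD40L signalling urges them to divide. Another is that it changes IL-21 and CD40 signalling regardless of switching. The effect itself is clear: human blood B cells on CD40L feeders with IL-21 survive less well and yield fewer cells when given IL-4.

Question 2. What do the feeders have to do with it?

With IL-4 present, a low-CD40L clone supports better first-week survival and expansion than a high one, though other differences between the clones could contribute. Without it, their cultures have similar viability. Someone who needs IgE by day 8 should thus use the low clone and add IL-4 once at plating, starting at 0.1–1 ng/mL.

Question 3. Must you know the mechanism before choosing your medium?

No. Omission works under either explanation, and your blots need no IgE. Keep your feeders, leave out IL-4, and give 10 ng/mL IL-21, replenished at half-medium changes on days 3 and 5.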